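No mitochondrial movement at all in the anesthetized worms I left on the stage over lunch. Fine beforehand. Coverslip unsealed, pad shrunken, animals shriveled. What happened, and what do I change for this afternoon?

The worms dried out. Water evaporated from the unsealed pad, concentrating the salts and anesthetic and drawing water out of the animals. Prolonged anesthesia probably contributed, as would any light left on, but the shrunken pad and shriveled bodies are explanation enough. Discard that slide and start with fresh worms. Your earlier movies should be fine if you took them soon after mounting.

This afternoon, make each pad just before use, with your usual agarose concentration (2 to 5% in M9 is typical). Mount five to ten worms in about 5 μl of anesthetic at the same dose as this morning, since that worked. Lower the coverslip gently and seal the edges with VALAP or melted paraffin. Petroleum jelly will do if you keep it off the objective, but avoid nail polish because its solvents can harm the animals. Write the mounting time on the slide and finish within about 30 minutes, because even sealed worms deteriorate as oxygen runs low and anesthesia continues. Leave the rest on their food plate until needed, keep spare pads in a closed box with damp tissue, and take breaks between slides.

Check that the first animal looks plump and that its transport resembles this morning's. If healthy-looking worms on a fresh slide show no movement, record two or three for a full five minutes, as traffic can be sparse. If there is still nothing, make fresh anesthetic, check that the stage hasn't warmed above about 25 °C, and lower the illumination. Should you need longer recordings, try a 10% agarose pad with 0.1 μm polystyrene beads, which holds worms without drugs but still needs protection from drying. Analyze those movies separately, since an anesthetic such as levamisole can itself change how many mitochondria move and how fast.

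Before pooling this morning's data, plot movement against time since mounting, using the file timestamps as a guide. Transport can slow before a worm looks shriveled, so if the later movies show a decline, set one time cutoff and apply it to every group.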